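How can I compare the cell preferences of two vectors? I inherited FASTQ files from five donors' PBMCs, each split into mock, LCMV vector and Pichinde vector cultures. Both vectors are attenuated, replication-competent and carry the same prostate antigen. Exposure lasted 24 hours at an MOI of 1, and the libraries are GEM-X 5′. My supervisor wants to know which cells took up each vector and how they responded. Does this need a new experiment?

Probably not. Realign what you have first. You may be told that these libraries are useless for the purpose because arenavirus RNAs lack poly(A) and the kit primes with oligo-dT. In practice, the stock primer captures plenty of RNA from both vectors. Internal priming might explain this, though the mechanism has not been settled.

1. Check your depth. You want 30,000 reads per cell or more.
2. Make the change that matters most: put each vector's NP, GP, L and Z coding sequences, plus one copy of the shared transgene, into the human FASTA and GTF as genes. Rebuild the reference and run everything against it, mocks included.
3. Score a cell as positive when any vector gene appears. Divide positives by all cells of that type, separately for each donor and vector.
4. Report depth-normalized NP among the positives as its own result. A population can be positive often while carrying little RNA per cell.
5. Check the pattern. Mocks should be clean, and signal should sit mainly in monocytes and dendritic cells. Around a third of monocytes is reasonable, with lymphocytes near one percent or below. Whole PBMCs are mostly lymphocytes, so a low overall fraction is no cause for alarm.
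6. Look at empty droplets and lymphocytes in the exposed samples, because mocks cannot show ambient viral RNA. Raise the cutoff if that background is appreciable.
7. Within each type, compare host expression across positive, exposed negative and mock cells.

If rare dendritic subsets are essential, you might need another run with HLA-DR enrichment. Even that gives only dozens per subset from 3,000 cells. Custom primers become worthwhile only if signal stays weak when something independent, such as flow cytometry, shows infection.

When writing up, say that absolute sensitivity is unknown. Your negatives may include infected cells, and your positives are not necessarily making virus.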